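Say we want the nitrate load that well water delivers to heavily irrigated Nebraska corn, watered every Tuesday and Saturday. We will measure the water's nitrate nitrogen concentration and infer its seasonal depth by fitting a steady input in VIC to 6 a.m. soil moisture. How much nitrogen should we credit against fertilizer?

The credit in kg/ha is 0.01cI, for concentration c in mg/L and depth I in mm. Pulsing raises observed moisture by some amount d, which a steady fit converts into roughly d/S extra millimeters, where S = Δmoisture/Δirrigation. The credit therefore gains a false 0.01cd/S. Expect about a third too much here, however good the weekly correlation.

Results vary between labs, so find d by simulating equal water on both schedules, and S by changing the total. Unless the false credit is negligible, refit I using the actual Tuesday and Saturday hours before crediting 0.01cI.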